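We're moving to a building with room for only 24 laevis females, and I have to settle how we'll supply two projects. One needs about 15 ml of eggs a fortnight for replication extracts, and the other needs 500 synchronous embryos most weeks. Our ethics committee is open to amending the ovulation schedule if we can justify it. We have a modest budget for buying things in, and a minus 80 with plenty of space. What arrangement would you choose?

I'd seek approval to induce each female twice, seven days apart, before her three-month rest. Second clutches are about as large, so you get 156 ovulations a year instead of 96. Repeating adds short-term stress and lifelong effects are unknown, so monitor weight and yield.

- Rotate eight trios of individually identified frogs, starting one each fortnight.
- Fertilise 800 to 1,000 freshly squeezed eggs together for the 500 embryos, using bought-in testes to save tank space. Use 1.5 times as many in second weeks, as cleavage may fall by a third. That's uncertain, so track your own rates.
- Make extract from the remaining first-week eggs, roughly 5 to 10 ml per good female, as second clutches are unproven for this. Snap-freeze single-use aliquots, store at minus 80 and test each batch for replication.

Confirm first that frozen extract suits your assay, or use it fresh fortnightly. Without approval, share clutches from two rested females in each of about 44 weeks. Cover shortfalls by buying eggs or extract.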